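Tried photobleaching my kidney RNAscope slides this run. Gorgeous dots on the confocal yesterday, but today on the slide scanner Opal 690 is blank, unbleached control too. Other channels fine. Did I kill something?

Probably not. The unbleached control is blank too, and you saw dots after bleaching, so suspect the scanner's far-red settings. Put one slide back on the confocal with yesterday's settings, and check both an imaged field and a fresh one.

If the dots are still there, check these in order:

- The filter may be wrong. Opal 690 excites near 676 nm and emits near 694 nm, so use an Opal 690 or Cy5.5 set. Some Cy5 sets catch it poorly, and Cy7 will largely miss it.
- The excitation or exposure may be too low. Confirm that the red source is on, then try five to ten times the exposure and rescale the display.
- The focus may be off in far red. Try 40x with a small z-stack.

If the dots are missing only from yesterday's fields, the confocal bleached them, so use fresh areas and lower power. If they have gone everywhere, which is less likely overnight, check the mountant and storage. Use ProLong Gold for the repeat and keep the slides dark at 4°C.

Should the scanner lack a suitable filter, image this batch on the confocal and use Opal 650 with a Cy5 set next time, checking for bleed-through if you also use Opal 620.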